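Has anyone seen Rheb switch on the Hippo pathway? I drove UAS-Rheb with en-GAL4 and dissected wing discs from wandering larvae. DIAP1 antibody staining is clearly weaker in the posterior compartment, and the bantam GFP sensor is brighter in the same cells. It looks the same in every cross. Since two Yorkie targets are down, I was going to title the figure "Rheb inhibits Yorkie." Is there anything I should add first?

Cross in fj-lacZ, ex-lacZ and a minimal Yorkie-responsive diap1 enhancer reporter before using that title. Compare posterior with anterior signal, and run Yorkie knockdown alongside to show that each reporter can fall.

Rheb hyperactivates TOR, which can lower DIAP1 protein and bantam activity with no detectable loss of Yorkie activity. Both products oppose apoptosis, so a response favoring cell death could reduce them together. Repeating the cross cannot distinguish those causes.

If the reporters hold steady while DIAP1 drops, the regulation probably bypasses Yorkie. If they fall, your title is justified, ideally with ChIP showing reduced enhancer occupancy. The evidence for a bypass is limited and its mechanism unknown, so your own reporters matter.

Yorkie staining is no shortcut, particularly if you try the reverse experiment. Inhibiting TOR makes Yorkie less phosphorylated and more nuclear in the wing pouch, even as its target binding and output decline.

For now, call the figure "Rheb lowers DIAP1 protein and bantam activity," and note that a Yorkie-independent explanation is favored.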